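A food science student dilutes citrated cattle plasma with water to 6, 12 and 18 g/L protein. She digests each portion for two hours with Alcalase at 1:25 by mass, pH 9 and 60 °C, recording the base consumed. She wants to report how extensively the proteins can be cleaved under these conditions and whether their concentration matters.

**1. How do these readings arise?**

Cleavage releases protons, which the added base neutralises. However, each vessel receives salts and anticoagulant in proportion to its protein, so the readings reflect both.

**2. Does the 6 g/L run show what the proteins can reach?**

No. Dialysable components can suppress measured hydrolysis by roughly a third even at low loading. Dilution leaves their amount per unit of enzyme unchanged, which may explain this. The responsible solutes are unidentified and the evidence is narrow, so she should check her own plasma.

**3. What should she do next?**

She should reserve some plasma and dialyse the rest cold against distilled water (14 kDa cutoff), changing the water until it stays near 1 µS/cm. She must then remeasure protein, recalculate dilutions and enzyme doses, and digest both preparations at 6 and 18 g/L. Percentage hydrolysis is 100 × mL of base × normality / (grams of protein × 0.992 × 8.3). The gap measures the effect of dialysis, and any trend that vanishes should not be attributed to protein concentration.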